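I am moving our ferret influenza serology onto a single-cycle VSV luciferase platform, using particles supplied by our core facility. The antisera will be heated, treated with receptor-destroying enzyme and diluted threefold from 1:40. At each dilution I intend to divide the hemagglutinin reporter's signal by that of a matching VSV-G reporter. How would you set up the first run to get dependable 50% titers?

Most people would go straight to the ratios, trusting that influenza antisera will ignore VSV-G. However, any loss of control signal raises the ratio and hides neutralization. On lentiviral particles, VSV-G is reported to be inhibited by ferret sera, whereas the retroviral envelope RdPro escapes. Your backbone is different, so take that as grounds for a pilot plate.

Choose three antisera and give them your full heat and enzyme treatment, which cannot be assumed to prevent inhibition. Run duplicate dilutions from 1:40 against the VSV-G reporter alone, with wells lacking serum on the same plate. Plot raw luminescence as a percentage of those wells. You want a line close to 100% all the way across.

If it sags, ask the core whether an RdPro control works on their backbone, and put any replacement through the same test. If that sags too, measure cell viability and divide by neither. If the original VSV-G line is level, keep it and proceed with your titrations.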